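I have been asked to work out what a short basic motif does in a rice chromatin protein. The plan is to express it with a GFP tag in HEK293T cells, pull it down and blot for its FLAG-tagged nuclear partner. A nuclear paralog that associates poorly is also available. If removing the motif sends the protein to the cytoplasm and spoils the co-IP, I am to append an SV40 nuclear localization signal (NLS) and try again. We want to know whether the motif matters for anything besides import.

A partner band appears when two proteins meet and stay associated, directly or through something else, during lysis and washing. My deletion could disturb both the meeting and the holding, and an appended NLS cannot be assumed to repair only the first. With tagged Arabidopsis VIN3 and VAL1 overexpressed in HEK293T cells, even a distant NLS restores the deletion's co-IP, yet one substitution in the native motif removes most or all co-IP while the protein stays nuclear. I don't know whether my rice pair behaves that way, so I need mutants that reach the nucleus on their own signal.

1. I will locate the four-residue classical NLS core and change only its third residue, which matters least to importin. One mutant gets alanine, and another gets the third residue of the paralog's NLS. Neither gets an extra signal.
2. I will image both. If one is cytoplasmic, I will try another substitution.
3. I will run their co-IPs beside wild type, the deletion, the rescued deletion and GFP alone, with matched inputs.
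4. If the mutants associate normally, I will record the binding role as unresolved, since the remaining basic residues could serve both import and binding.
5. If a well-expressed nuclear mutant loses the partner, location alone does not explain association. That would not prove contact. Two ideas fit, neither yet tested: the appended NLS might replace a native contact, or importins might bridge the pair, holding the mutant well enough for import but too weakly for co-IP.
6. In that event I will test purified proteins with and without importins. The same pattern without importins supports a separate binding role, a need for them supports bridging, and no wild-type binding in either condition is inconclusive.

Any claim about rice plants will wait for work in rice. Today I will order the primers for both point mutants.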